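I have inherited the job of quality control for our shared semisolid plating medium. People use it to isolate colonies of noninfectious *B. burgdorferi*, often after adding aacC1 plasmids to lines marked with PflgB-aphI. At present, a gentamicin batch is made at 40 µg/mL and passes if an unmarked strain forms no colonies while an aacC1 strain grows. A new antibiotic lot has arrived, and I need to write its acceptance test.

I need to include the lines people actually transform. Unmarked cells stop growing at around 20 µg/mL gentamicin, but PflgB-aphI can push that to around 80. A batch could pass our present test and still let untransformed recipients form colonies.

For those users, I will specify at least 80 µg/mL gentamicin with 200 µg/mL kanamycin. However, that threshold comes from liquid culture of a single background, so I have to establish it in our semisolid medium before anyone relies on it.

I will pour duplicate plates without gentamicin and with twofold steps from 10 to 640 µg/mL. Each marked recipient gets its own series, as do the unmarked and aacC1 controls, with kanamycin omitted so that those controls can grow. Recipients will be plated at real selection density and incubated for the full period.

An acceptable dose must suppress the recipient while remaining well below what inhibits aacC1 colonies. Twice the recipient's inhibitory concentration seems reasonable, though it is unproven. My instructions will also require a matched no-DNA plate and PCR confirmation for every transformation.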